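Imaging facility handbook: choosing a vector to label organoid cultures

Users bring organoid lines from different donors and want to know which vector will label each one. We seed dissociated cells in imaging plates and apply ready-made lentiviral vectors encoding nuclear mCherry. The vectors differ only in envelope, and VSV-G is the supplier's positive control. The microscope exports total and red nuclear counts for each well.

1. Give every culture every envelope, even after a failed VSV-G pilot. Cells closed to that entry route may be wide open to another.
2. Include replicate, dose-matched envelope-free wells for each donor, because background varies between cultures.
3. Pass a culture when any vector repeatedly labels it above background. Red nuclei prove that the common core works, so other validated vectors probably failed at entry.
4. Image negatives again a few days later, since expression can lag. Record cultures that never respond as unresolved, because images cannot locate the block.
5. Never divide by the VSV-G well, as weak control entry would exaggerate every other vector. From equally seeded, unsaturated wells, calculate m = −ln(1 − red fraction), then T = (m − m_background)/stock volume. Report log10(T_culture/T_reference) for each stock against one fixed susceptible line, giving upper bounds for negatives.
6. Verify a sole successful envelope by antibody blocking or receptor knockdown. These rules are extrapolated from limited evidence with VSV cores, so they need checking in organoid cells.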